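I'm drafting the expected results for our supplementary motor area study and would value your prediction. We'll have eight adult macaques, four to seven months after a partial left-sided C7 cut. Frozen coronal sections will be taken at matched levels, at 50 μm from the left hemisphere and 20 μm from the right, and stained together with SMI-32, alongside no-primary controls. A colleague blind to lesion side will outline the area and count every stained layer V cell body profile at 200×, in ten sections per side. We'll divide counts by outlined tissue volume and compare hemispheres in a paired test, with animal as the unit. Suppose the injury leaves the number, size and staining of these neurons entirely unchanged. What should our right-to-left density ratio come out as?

What catches my eye is 50 μm on the left and 20 μm on the right, with every profile counted. A section contains pieces of cells whose centres lie outside it, and those extras matter proportionally more in thin sections. Does dividing by volume fix that? No, because counts scale with thickness plus cell height, while volume scales with thickness alone. Apparent density is inflated by (T + h)/T.

Let me take roughly 25 μm as the height of these pyramidal cell bodies through the section. The right side is inflated by 45/20, or 2.25, and the left by 75/50, or 1.5. Heights of 20–30 μm give ratios of about 1.4–1.6. Missing tiny fragments would lower that somewhat, while poorer antibody penetration in the thick sections would raise it.

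So I'd predict a right-to-left ratio of roughly 1.5 with no biological change at all. Every animal shares the bias, so blinding won't help and the paired test could well be significant. I'd cut both sides at the same thickness, ideally counting with an optical disector, before expecting 1.0.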